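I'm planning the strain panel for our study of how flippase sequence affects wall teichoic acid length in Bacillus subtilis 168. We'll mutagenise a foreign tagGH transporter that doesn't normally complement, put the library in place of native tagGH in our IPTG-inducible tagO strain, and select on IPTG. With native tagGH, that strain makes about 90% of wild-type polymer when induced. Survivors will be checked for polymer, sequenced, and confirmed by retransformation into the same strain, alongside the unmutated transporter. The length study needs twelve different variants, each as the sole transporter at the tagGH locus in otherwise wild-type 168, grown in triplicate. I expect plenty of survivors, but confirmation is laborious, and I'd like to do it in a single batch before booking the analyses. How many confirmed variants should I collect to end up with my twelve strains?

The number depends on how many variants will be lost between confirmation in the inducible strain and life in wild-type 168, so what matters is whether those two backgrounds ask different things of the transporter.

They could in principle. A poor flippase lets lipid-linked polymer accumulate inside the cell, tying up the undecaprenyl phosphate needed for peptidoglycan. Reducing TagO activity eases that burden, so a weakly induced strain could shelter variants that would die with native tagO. So I need to ask how much spare capacity your variants are likely to have. They start from a transporter that does not complement, and a mutation or two will probably supply only weak activity. A cell can form a colony while making much less polymer than normal, so many hits may be close to failing already.

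The 90% figure cannot settle this, because it describes finished polymer with an efficient transporter. It measures neither precursor supply nor the backlog behind a slow one. Retransformation into the same strain repeats the same potentially sheltered conditions. You should therefore allow for most confirmed variants dying under native tagO, although I cannot predict the fraction.

Collect around fifty different confirmed variants in your batch, which would cover losing three in four. Before booking anything, put each at the tagGH locus of a strain with native tagO and an inducible backup of native tagGH, and plate with and without inducer. Choose your twelve from those that pass and still make polymer after the backup is removed.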